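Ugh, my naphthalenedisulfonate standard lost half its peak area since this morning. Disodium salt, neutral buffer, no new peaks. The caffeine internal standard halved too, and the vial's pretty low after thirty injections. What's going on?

Most likely the needle is no longer drawing a full injection from that low vial. Two unrelated compounds halving together, with no new peaks, points to less sample reaching the column, and naphthalenedisulfonate is very stable in neutral buffer. Check the analyte to caffeine area ratio: if it matches this morning's, your standard is fine.

Fill a fresh vial from the same stock, fit a new cap and inject twice. If the areas return, you're done. That also cures a vacuum in the vial or a damaged septum, either of which can develop over repeated injections.

If the areas stay low, purge the autosampler syringe or metering device, since it may have drawn air, then wash the needle and check it for septum fragments. Next, look for a leak or buffer crystals around the needle seat and injection valve. Unchanged retention times and pressure make the pump an unlikely culprit. To confirm a short draw, weigh a vial of water before and after ten 10 µL injections; it should lose about 100 mg.

Today's results calculated by internal standard ratio are probably usable if the peaks are well above the quantitation limit, but rerun any that fail your internal standard area limits. For long sequences, split the standard across several vials, or use tapered inserts when volume is short.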